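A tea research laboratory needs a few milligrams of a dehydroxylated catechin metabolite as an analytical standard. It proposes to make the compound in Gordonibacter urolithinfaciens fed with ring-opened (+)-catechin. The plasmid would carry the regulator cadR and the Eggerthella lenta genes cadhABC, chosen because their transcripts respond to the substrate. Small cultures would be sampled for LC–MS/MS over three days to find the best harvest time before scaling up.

The telling detail is that the genes were chosen by their response to substrate, which leaves out the catechin enzyme's constitutively expressed accessory genes.

Question 1. What will the proposed time course show?

It will show no conversion by the cloned enzyme at any harvest time. In G. urolithinfaciens, cadhABC and cadR alone are inactive, because the host does not functionally replace the accessory genes. Larger cultures will not help.

Question 2. What should the production plasmid contain?

It should contain cadhABC, cadR and all the shared accessory genes at the end of their tandem dehydroxylase array. That combination gives activity in this host. Find the set by reading through the entire locus, and keep its members even when their annotations seem unrelated to the chemistry.

Question 3. What result justifies scaling up?

Only product formation does, since detectable protein may be inactive. Keep the ring-opened substrate, because this host cannot cleave catechin itself. Compare the full construct with the donor and an empty-vector culture, and scale up a clone that accumulates the metabolite.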